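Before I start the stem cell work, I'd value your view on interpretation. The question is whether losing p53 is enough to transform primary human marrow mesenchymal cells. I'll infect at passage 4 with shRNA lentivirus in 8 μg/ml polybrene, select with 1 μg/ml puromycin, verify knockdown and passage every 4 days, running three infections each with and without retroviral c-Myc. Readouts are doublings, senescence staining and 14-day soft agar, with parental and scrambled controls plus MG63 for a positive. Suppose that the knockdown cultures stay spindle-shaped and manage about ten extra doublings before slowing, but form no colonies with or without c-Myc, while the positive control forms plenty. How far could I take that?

Soft agar testing was developed largely on rodent fibroblast lines. It relies on normal cells needing attachment and on transformed cells dividing fast enough to make visible colonies. Marrow mesenchymal cells are similarly anchorage-dependent and can grow in agar when fully transformed, so the assay suits them.

Unlike those lines, however, they have a finite lifespan, and polybrene can slow their growth. This would mislead if cultures were already arrested at plating, which MG63 could not reveal. Ten extra doublings indicate substantial growth after infection, so plating during that window largely removes the concern. Very slow colonies could escape a 14-day count, but the eventual slowing in monolayer independently argues against transformation.

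The c-Myc arm does require confirmed expression, since retroviruses infect only dividing cells and puromycin resistance from the shRNA vector says nothing about Myc delivery.

The result would support the conclusion that p53 knockdown extends lifespan but is insufficient to immortalize these cells or confer anchorage independence, even with verified c-Myc expression. That is biologically expected, because human cells retain p16–Rb and telomere barriers. The claim should be limited to knockdown in the donors and period tested, since complete p53 deletion and tumour formation in animals were not examined.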